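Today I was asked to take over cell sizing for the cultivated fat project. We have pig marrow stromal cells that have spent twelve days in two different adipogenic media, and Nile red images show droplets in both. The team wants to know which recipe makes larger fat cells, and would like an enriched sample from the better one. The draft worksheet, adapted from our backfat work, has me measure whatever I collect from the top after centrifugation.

Adipocytes grown in culture can either sink or float, and the reason cultures differ is not known. Human marrow stromal, C3H10T1/2 and mouse ear mesenchymal cells can produce floaters, whereas six-day OP9 pellets hold every stage, around 7–40 µm, with many cells beyond 35 µm. That evidence is thin on recovery and cannot predict pig cells. Measuring only the top could make me rank the recipes on an unrepresentative minority.

1. I will put aside thoroughly mixed, unspun cells from each recipe as my baseline for diameters.
2. After gently spinning the rest, I will save all fractions and look for nuclei within lipid-rich cells in the surface, supernatant and sediment. This decides what I harvest.
3. I will check sediment counts and sizes against baseline, watching the range above 30 µm. If it is depleted, I will search higher up and look for loose oil indicating burst cells.
4. I will grade maturity using diameter plus droplet morphology, because Nile red can label small cells too. Summing cubed droplet diameters and dividing by cubed cell diameter gives the lipid fraction, f. Density is near 0.91f + 1.06(1 − f) g/mL, so even a bright cell should sink in buffer below an f of about 0.4.
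5. For enrichment, I will lift off and wash a floating layer if there is one. If the adipocytes sink, or the team specifies sizes, I will try deterministic lateral displacement through micropillars. It is gentler than fluorescence sorting, which can lose about half of large OP9 cells at just 10 psi.
6. I will calibrate with pig cells, since the 19 µm cutoff for 42 µm gaps and a one-fifteenth row shift applies to OP9. I will stir and filter the input, then reverse the roughly fortyfold dilution by gentle spinning.

Longer differentiation or a denser medium will mean repeating the baseline comparison.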